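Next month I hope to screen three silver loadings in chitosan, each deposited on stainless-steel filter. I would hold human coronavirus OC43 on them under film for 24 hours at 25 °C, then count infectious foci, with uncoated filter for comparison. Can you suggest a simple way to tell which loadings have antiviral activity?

The usual move is to subtract coated from uncoated log titres and call zero inactive. However, bare filter alone loses about 4.5 log of recoverable OC43 in that time. Inactivation by steel is the likelier explanation, with gradual trapping in the mesh the runner-up. Either way, matching steel doesn't show inactivity.

Run triplicate sterile plastic dishes for the same 24 hours, expecting under 1 log of decay. Plastic minus bare gives the steel's effect, and plastic minus coated gives a nonstandard, whole-article reduction. Report both references, and credit only loadings that beat bare filter.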